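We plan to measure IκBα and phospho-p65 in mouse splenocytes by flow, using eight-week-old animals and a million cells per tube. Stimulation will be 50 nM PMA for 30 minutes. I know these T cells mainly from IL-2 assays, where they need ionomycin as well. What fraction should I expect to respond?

You are moving from a pathway's end product to one of its first relays. Where several signals converge on a product, withholding one can abolish it while leaving the other relays fully active.

IL-2 needs calcium-driven NFAT alongside NF-κB, but protein kinase C can probably turn on NF-κB unassisted. Your IL-2 experience may thus make you guess too low, and read the tail of one shifted peak as a small responsive subset.

In human blood mononuclear cells, your dose and time of PMA alone activate NF-κB in virtually all T and B cells, with no robust monocyte response. Take whole-population lymphocyte shifts as your working expectation, and test it in mouse with vehicle, PMA and PMA-plus-ionomycin tubes. If it carries over, PMA alone should move the entire T cell peak toward lower IκBα and higher phospho-p65, even if it still overlaps vehicle.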